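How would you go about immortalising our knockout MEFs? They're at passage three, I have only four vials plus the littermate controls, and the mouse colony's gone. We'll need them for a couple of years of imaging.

I'd use SV40 large T antigen, delivered by lentivirus or retrovirus, and keep polyclonal pools. It's fast, reliable and needs few cells, which matters with irreplaceable stocks only a few passages from senescence.

Have the virus ready and tested on spare MEFs first. Then thaw one knockout vial and one control into DMEM with 10% FBS, at 3 to 5% oxygen if available, as this delays senescence. Confirm the genotypes, test for mycoplasma and refreeze some at the first split. Divide the untouched vials between two nitrogen tanks.

Transduce both genotypes side by side at 30 to 50% confluence, overnight with 4 to 8 µg/ml polybrene. Do three separate wells each and keep them as independent pools, so you can distinguish a knockout phenotype from a quirk of one line. Start selection after 48 to 72 hours, typically with about 2 µg/ml puromycin, alongside an untransduced well that should die. Check your markers beforehand, since many knockout alleles already carry neo, and avoid fluorescent vectors that would cost you an imaging channel.

Passage for four to six weeks, until unselected, untransduced cells have senesced and your pools are growing steadily. Freeze at least ten vials per pool and return to that bank every two or three months. Re-expressing the missing gene in the knockout gives you the best matched control.

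The catch is that large T inhibits p53 and Rb and can alter morphology. If you study either pathway or DNA damage, CRISPR disruption of Cdkn2a preserves much of the p53 damage response, though cell cycle findings still need checking in primaries. Trp53 knockout is another quick option if p53 is irrelevant to you, and transfecting a large T plasmid works, less efficiently, if you can't use virus. I'd avoid spontaneous 3T3 immortalisation here, because it takes months and each line acquires different mutations.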